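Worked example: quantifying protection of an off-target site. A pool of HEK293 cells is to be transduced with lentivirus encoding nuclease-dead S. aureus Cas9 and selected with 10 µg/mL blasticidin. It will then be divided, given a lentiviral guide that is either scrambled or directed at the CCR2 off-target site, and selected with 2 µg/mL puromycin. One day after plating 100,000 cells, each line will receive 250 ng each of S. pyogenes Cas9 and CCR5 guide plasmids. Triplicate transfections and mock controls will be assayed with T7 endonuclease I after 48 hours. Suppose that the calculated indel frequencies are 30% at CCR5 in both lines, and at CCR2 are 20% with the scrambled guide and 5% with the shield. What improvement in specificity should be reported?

I'll take specificity as on-target editing divided by off-target editing. That gives 30/20, or 1.5, with the scrambled guide, and 30/5, or 6, with the shield. Before trusting the comparison, I want to know whether anything besides protection could lower the CCR2 signal.

Could the shielded line simply have less active nuclease, through poorer transfection or competition for guides? The S. aureus and S. pyogenes proteins use different guide scaffolds, so they should not appreciably sequester each other's guides. Both lines come from the same dead-Cas9 pool and undergo the same selections. Most tellingly, CCR5 editing is 30% in both. A loss of nuclease large enough to cut CCR2 editing by three quarters should show at CCR5, so I can set this aside. The same observation argues against meaningful shielding of the homologous CCR5 site.

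Could the assay distort the ratio? T7 endonuclease I misses some mismatches and compresses high editing frequencies, and the similarity between CCR2 and CCR5 calls for locus-specific primers. However, each locus is compared with itself across the two lines, so a consistent detection bias largely cancels, and the mocks reveal background cleavage from pre-existing variants. The 5% value is the least precise because its bands are faint. If it were really 4% or 7%, the improvement would be roughly fivefold or threefold, which changes the precision without changing the conclusion.

I would report an approximately fourfold improvement in specificity, with the CCR5-to-CCR2 ratio rising from 1.5 to 6. Equivalently, CCR2 indels fell by 75% with no detectable loss of on-target editing. That figure applies to this off-target site at 48 hours, as measured by T7 endonuclease I, and does not describe genome-wide specificity.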